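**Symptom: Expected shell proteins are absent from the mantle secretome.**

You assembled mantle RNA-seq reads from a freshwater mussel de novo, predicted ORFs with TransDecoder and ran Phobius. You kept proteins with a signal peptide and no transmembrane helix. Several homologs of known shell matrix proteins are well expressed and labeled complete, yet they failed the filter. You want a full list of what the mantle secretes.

**Likely cause:** TransDecoder may have started these proteins upstream of their true start codons, even in complete ORFs. The added residues push the signal peptide inward, where Phobius can call it a transmembrane helix.

**Fix:** Correct the starts before you discard anything.

1. From Phobius results for all ORFs, including 5′-partial ones, select proteins with no signal peptide and a helix beginning within about 70 residues.
2. Find the closest methionine upstream of that helix and delete everything before it. If there is none, mark the protein unresolved.
3. Rerun Phobius, accepting the new start only if a signal peptide appears.
4. Flag these proteins and merge them with your original positives. Then remove any with remaining helices to obtain the soluble set.

**Checks:** The 70-residue window is untested, so widen it if rescues are still common at its edge. The error rate is unknown, and a trimmed membrane anchor can mimic a signal peptide. Confirm that homologs begin near the new start, that the deleted segment is not conserved and that a second predictor supports cleavage.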